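When is a labelled tube not a blood vessel? In mouse skin, the gene-deletion tool Cdh5-CreERT2, trusted as specific to vessel lining, also acts in the sheaths around nerves. Delete a gene, see nerves change, and you may wrongly credit vessels. A marker's exclusivity extends only as far as someone has looked.

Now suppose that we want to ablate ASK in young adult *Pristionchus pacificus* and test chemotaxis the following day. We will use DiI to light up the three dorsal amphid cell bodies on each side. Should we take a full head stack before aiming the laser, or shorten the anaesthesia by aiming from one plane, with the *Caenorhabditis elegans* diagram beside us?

Notice that the quicker route trusts a stain to pick the same cells in another animal. But different cells can produce a familiar picture. In skin the misleading picture is a tube, and here it is a row of three. Aim at the front one and you probably kill ADF, then credit its job to ASK.

You couldn't deduce that from the mouse; it comes from worm anatomy. The row that reads ASK, ADL, ASI in *C. elegans* most likely reads ADF, ASK, ADL here, uptake having apparently changed between homologs. So take the stack. Find ADL by the axon that skips the amphid commissure, enters the nerve ring from the side and forks. Confirm that the front cell has two cilia on a bulbous base, and aim at the middle cell, just ahead of ADL.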